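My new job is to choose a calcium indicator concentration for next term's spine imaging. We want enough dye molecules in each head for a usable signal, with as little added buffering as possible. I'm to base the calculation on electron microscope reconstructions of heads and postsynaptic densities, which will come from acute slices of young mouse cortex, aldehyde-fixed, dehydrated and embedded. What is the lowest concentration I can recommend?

The number of dye molecules is concentration times volume times Avogadro's number, so everything rests on absolute head volume. In slices like ours, chemical processing gives heads about a fifth slimmer than high-pressure freezing, with no detectable change in postsynaptic density length. Raw volumes could have me asking for nearly twice the dye that frozen volumes would suggest.

I'll work out the minimum concentration using measured volumes, then using those volumes times 1.81. That is roughly the cube of the 1.22 linear factor, so it assumes equal scaling along each axis. Nothing else gets scaled.

If both point to the same practical loading concentration, I'll use it. If not, I shouldn't trust a borrowed factor, given that results vary from lab to lab. I'll request matched fixed and frozen tissue from several mice, compare median head areas blind, and fit our own factor if they consistently differ.

Even that won't tell me which size living spines have. I'll hand over both estimates and recommend piloting the lower concentration first.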